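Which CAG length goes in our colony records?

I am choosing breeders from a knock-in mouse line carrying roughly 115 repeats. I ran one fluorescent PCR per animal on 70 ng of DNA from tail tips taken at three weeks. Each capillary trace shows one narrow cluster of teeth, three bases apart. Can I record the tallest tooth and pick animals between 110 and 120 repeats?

Yes. Replicate PCRs for every animal become necessary when you measure local peaks within a broad, somatically expanded distribution, as in aged striatum. Those peaks can move between reactions, possibly because few long templates amplify.

Your three-week tails each give one narrow cluster, so nearly all templates are about the same length, and the neighboring teeth are mostly stutter. One reaction is enough. Size the tallest tooth, convert it to repeat number against your usual control of known length, and record that as the inherited allele. Then choose your breeders.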